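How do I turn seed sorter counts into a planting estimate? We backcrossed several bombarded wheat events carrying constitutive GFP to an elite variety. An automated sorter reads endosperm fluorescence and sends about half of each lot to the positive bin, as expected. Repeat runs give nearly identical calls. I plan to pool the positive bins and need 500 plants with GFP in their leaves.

Keep the bins separate, because each event needs its own conversion factor. Your sorter can read endosperm perfectly and still accept grains whose seedlings will not fluoresce. Bombarded inserts sometimes express in only one of the two tissues, usually the endosperm, even when the promoter is constitutive. Your 1:1 split cannot reveal this, just as 3:1 after selfing cannot.

For each event, sample both bins, germinate the grains with their sorter calls recorded, and examine the leaves. Calculate p, the fraction of seedlings from the positive bin that fluoresce. N accepted grains should then give N × p useful plants, multiplied by your germination rate. If 60 positives all agree, the 95% upper bound on failures is about 3/60, or 5%.

Until then, p = 0.9 is a budgeting guess, suggesting about 560 germinating grains. It is not established for machine-sorted mature grain, and some events have p = 0. Pooling would mix those irretrievably with your good ones. Plant from several events with high p, and make the last selection on leaves.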